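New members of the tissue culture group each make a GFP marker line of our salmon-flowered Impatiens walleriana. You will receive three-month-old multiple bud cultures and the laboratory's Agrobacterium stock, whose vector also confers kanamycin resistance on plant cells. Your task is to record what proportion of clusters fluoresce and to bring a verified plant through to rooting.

Most protocols end co-culture within three days to avoid overgrowth, but that is too soon for impatiens buds to transform well. Control the bacteria through dryness and give them six days.

1. Bathe 5 mm clusters for 30 minutes in bacteria at OD600 0.5 (half-strength MS, 30 g/L sucrose, 200 µM acetosyringone, pH 5.4). Remove the liquid to limit carryover.
2. Lay ten per 100 mm dish on filter paper with about 40 µL of inoculation medium. Omit agar, since barely moist paper checks overgrowth for up to ten days.
3. **Leave them six days, dark, at 24°C.** Shorter periods give few fluorescent shoots or none. Watch for drying and bacterial slime.
4. Select and elongate shoots with 50 mg/L kanamycin, adding 250 mg/L carbenicillin to stop the bacteria. Root with kanamycin at 35 mg/L.
5. Score GFP at a set time after inoculation. Verify uniform fluorescence and integration in rooted plants, because a glowing cluster does not guarantee a stable line.

The duration has limited backing, so recheck three, five, six, seven and nine days whenever the cultivar or strain changes.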